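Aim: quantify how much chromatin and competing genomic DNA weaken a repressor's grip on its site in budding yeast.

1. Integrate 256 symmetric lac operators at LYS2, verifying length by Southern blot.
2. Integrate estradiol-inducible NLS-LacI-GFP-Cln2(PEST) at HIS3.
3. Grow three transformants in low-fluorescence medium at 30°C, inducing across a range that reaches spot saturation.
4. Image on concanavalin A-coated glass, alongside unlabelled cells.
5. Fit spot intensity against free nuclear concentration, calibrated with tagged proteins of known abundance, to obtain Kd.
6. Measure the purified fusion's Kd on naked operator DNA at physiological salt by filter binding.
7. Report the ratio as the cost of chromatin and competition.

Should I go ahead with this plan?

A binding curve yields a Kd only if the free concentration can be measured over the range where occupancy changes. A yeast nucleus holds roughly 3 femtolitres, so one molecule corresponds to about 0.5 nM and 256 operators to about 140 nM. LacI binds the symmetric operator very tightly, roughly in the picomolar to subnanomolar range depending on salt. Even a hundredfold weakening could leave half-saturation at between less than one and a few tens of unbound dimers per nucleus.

If so, the titration would give only an upper bound, which comparison with unlabelled cells would reveal. But suppose the midpoint is measurable. Are chromatin and competing DNA the only things that could have raised it?

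On a filter, repressor leaves its operator only by dissociating. In the cell, this fusion also carries a degron, and destroying a bound molecule empties its site too. The apparent Kd becomes (koff + kdeg)/kon, an increase by the factor 1 + kdeg/koff. That is negligible for a protein that lets go in seconds. LacI, however, can hold a symmetric operator for tens of minutes or longer, while Cln2 PEST gives a half-life of roughly half an hour. Turnover could therefore rival or exceed dissociation. Fitting against free concentration would not correct this, and the ratio would blame chromatin for an effect of the tag.

I would remove the PEST sequence before proceeding, use the same stable fusion in cells and in filter binding, and keep its level low through weak induction. If even the dimmest measurable cells have saturated spots, I would report the Kd and ratio as upper bounds.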